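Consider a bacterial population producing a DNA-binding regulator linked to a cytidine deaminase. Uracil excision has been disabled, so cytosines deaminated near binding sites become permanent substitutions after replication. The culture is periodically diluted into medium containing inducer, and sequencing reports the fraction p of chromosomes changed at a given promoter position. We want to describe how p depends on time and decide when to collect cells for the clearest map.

The customary model, p = 1 − exp(−kt), predicts that waiting always helps, but it silently assumes that edited and unedited cells multiply equally fast.

Let unedited cells double r times per hour, and let carriers have a fractional growth deficit s. Over g generations they expand by 2^g and 2^((1−s)g), respectively, so growth alone scales the odds p/(1 − p) by 2^(−sg). Adding conversion at rate k gives

dp/dt = (1 − p)(k − s·r·p·ln 2).

The slope turns negative when s·r·p·ln 2 exceeds k. Constant parameters yield only a plateau, but s includes the cost of edits throughout the carriers' genomes and can increase as these accumulate. Many promoters can then pass through a maximum together, even under gentle passaging.

This selective explanation is plausible rather than established, and its parameters are unknown, so locate the maximum experimentally. Bank cells before, at and after 24 hours, Sanger sequence strong and weak known targets, and track the most edited base of each. Use the peak sample for genome sequencing, with 24 hours as a provisional fallback.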